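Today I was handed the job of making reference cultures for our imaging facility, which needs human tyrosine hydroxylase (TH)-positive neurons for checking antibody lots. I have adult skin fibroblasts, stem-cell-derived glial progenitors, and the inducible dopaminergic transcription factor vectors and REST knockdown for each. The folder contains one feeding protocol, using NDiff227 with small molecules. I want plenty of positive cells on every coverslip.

I need two media, because these cells respond oppositely to CHIR99021. My progenitors will get continuous doxycycline at 2 µg/mL and, from day 3, B27/Neurobasal with growth factors but no CHIR99021, SMAD inhibitors or valproate. Following the folder would probably leave me about a tenth of the TH efficiency. My fibroblasts still need chemical help, so they will get 1:1 DMEM/F12:Neurobasal with N2, retaining CHIR99021 and the SMAD inhibitors while dropping valproate. Neither recipe is widely replicated, so I will count TH cells against the folder's version on day 14.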